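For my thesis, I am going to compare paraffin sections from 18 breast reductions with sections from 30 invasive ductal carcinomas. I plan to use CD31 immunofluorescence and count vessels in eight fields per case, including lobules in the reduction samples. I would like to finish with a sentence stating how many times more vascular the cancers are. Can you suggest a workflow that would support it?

Your fold change depends on finding the normal vessels. Lobular capillaries can display CD36 without visible CD31, whereas invasive cancer vessels display CD31 and seldom CD36, so your plan risks too small a denominator.

The effect is not consistent between labs. Begin by co-staining a few cases from each group for CD36, laminin and CD31, at ordinary and increased CD31 sensitivity. Validate CD36-only profiles by a laminin sheath together with a lumen, single-file red cells or continuity with CD31-positive vessels.

Calculate m = CD36-only vessels / all vessels in each group. Assuming no vessel escapes both markers, CD31 inflates your ratio by (1 − m in cancer) / (1 − m in normal).

Should you find such vessels, you could safely write, "Some lobular capillaries had no detectable CD31 under our conditions, most likely reflecting low levels." Writing "These capillaries do not express CD31" would go too far, as would presenting a percentage of CD36-only cells as the percentage of vessels missed.

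Use one CD31 condition throughout if it catches nearly all validated capillaries. If neither does, start with validated vessels carrying either marker as the basis of your fold change.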